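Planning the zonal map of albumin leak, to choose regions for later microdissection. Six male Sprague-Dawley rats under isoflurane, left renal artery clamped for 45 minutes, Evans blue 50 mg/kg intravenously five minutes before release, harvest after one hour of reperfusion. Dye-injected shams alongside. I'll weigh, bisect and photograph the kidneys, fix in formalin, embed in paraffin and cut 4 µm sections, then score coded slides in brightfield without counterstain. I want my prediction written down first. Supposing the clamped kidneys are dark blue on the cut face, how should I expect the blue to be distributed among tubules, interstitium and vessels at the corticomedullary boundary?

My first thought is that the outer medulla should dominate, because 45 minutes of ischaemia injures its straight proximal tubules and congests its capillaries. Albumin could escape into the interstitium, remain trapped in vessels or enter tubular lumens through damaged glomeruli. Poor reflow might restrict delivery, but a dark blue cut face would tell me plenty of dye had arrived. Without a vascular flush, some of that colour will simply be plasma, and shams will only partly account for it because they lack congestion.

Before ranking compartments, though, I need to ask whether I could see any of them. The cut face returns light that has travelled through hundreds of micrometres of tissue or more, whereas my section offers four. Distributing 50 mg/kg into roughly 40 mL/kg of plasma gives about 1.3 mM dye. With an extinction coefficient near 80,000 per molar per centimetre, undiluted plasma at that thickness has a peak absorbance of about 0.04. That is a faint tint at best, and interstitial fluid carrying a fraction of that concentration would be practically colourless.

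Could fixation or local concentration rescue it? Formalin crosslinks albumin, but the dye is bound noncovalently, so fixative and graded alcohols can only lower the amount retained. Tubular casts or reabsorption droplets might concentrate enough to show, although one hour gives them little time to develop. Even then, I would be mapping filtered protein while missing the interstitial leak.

Colourless tubules and interstitium would therefore not mean that albumin stayed in the circulation. I should be slower to call the vessels blank, since I have considered only their plasma, and unflushed, congested capillaries also hold masses of cells. Whether those keep any colour is beyond what an absorbance sum can tell me. Here I rely on experimental evidence, which is sparse and unexplained: red cells arriving after the injection tend to remain distinctly blue through paraffin processing, while those already in the kidney are unstained.

My written prediction is that the boundary will show blue vessels, some distended with blue red cells, among tubules and interstitium with little or no blue. A brightfield dye score would then chart blood entry and trapping, and could miss even extensive leak.

I will keep the photographs as evidence of gross leak and the unstained slides for tracing reperfusion, but build the zonal map by immunostaining neighbouring sections for albumin and counting tubules with luminal or diffuse cytoplasmic staining. Haemoglobin can mimic that signal with a peroxidase method, so I will quench endogenous activity and run injured tissue without primary antibody.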